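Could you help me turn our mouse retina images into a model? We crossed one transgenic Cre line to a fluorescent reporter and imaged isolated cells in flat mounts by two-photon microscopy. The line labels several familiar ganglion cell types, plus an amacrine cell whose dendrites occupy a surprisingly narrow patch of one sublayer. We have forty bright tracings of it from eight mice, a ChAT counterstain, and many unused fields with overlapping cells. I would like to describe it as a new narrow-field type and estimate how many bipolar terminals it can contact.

First establish that the cell is narrow in mice without this driver. All forty tracings share one transgene, and a driver may alter the cells it labels. More mice would reproduce any such defect, while brightness only shows that you probably traced what grew. The evidence for truncation is qualitative and comes from flies, so it gives you a reason to check but no expected size of loss.

1. Measure each dendritic field's diameter and area, recording retinal position, and locate its depth against the ChAT bands. Erratic extents among cells at comparable positions raise suspicion, although uniform extents do not prove normality.
2. Use the familiar ganglion cells as controls, including any you can trace in the overlapping fields. Compare them with the same types in other lines at matched ages and retinal positions. If several types are shortened only in your line, the line is implicated.
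3. Find the amacrine cell independently, which is the decisive step. Use an unrelated driver with the same reporter and imaging protocol, or an electron microscopy reconstruction from another genotype. Identify it by soma position, stratification and molecular markers where available. Selecting by field size would assume the answer.
4. If the independent cells are equally narrow, accept your measurements without correction, since many amacrine cells are normally narrow. If the same cell is wider, use that extent.
5. If you cannot get confirmation, describe the field as specific to this line and possibly an underestimate. Run the model with both the observed field and the full field of the closest plausible known type. At uniform density, the terminals within reach scale with area, so halving the diameter leaves about a quarter of them.
6. Report forty cells, eight mice and one line. Keep the type putative until confirmed. Distinct projections would support a new type better than small size does.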